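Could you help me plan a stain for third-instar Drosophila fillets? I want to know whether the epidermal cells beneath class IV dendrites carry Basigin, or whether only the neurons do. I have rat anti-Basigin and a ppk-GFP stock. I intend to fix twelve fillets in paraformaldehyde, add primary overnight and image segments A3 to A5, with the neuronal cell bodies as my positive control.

Put the antibody on before the fixative. Fixing first can leave epidermal Basigin undetectable with this antibody while neurons still stain, so bright cell bodies cannot validate a blank epidermis.

Cover the unfixed fillets with primary at 1:100, without detergent, for 15 minutes at room temperature. Rinse three times in PBS at 3-minute intervals, then immediately fix in 4% paraformaldehyde for 18 minutes. Permeabilize and add secondary.

Expect signal at epidermal cell borders. Its specificity isn't established, which you can check by epidermal knockdown. Stain all twelve fillets live.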